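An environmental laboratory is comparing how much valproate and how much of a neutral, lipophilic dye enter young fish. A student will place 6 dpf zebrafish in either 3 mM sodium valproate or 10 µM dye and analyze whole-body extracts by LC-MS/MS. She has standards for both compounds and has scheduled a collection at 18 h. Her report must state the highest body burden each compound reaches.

**1. Will her collection capture the highest burden?**

It may miss it badly. The model C(t) = Css × (1 − exp(−kt)) puts the maximum last only because it assumes fixed uptake and elimination rate constants. These larvae have functioning livers and kidneys, and levels can drop during continuous exposure. For valproate, she should anticipate roughly 1 : 3 : 1 at 5 min, 1 h and 18 h, all around 1–3% of the bath. The dye may reach a much larger fraction and needs its own pilot.

**2. How should she obtain the numbers?**

She should collect at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h, pooling at least six larvae per sample on each of three days. Every pool gets the same wash, such as 15 seconds in 1% bovine serum albumin. A dip-and-wash control is essential, since carryover of 1% of larval volume can match the valproate signal.

Standards in larval matrix should cover internal levels of 0.1–10% of the bath for valproate and extend beyond 100% for the dye. Extract concentration equals tissue concentration × pooled mass / extract volume, and the final extract may be as dilute as the first. Dividing ng/g by molecular weight gives µM, assuming 1 g/mL. She should report the highest observed level with its time, fitting a plateau only if one appears.

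**3. What could she conclude from a lower overnight value?**

It would not prove metabolism. She must assay the final bath, check its pH, look for metabolites and score larval health, because toxicity may contribute. Any biological effects need measuring at matching times, as they can persist while levels fall. Evidence for the decline is limited and varies among laboratories, so she should confirm it across her three runs and test other ages or species separately.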